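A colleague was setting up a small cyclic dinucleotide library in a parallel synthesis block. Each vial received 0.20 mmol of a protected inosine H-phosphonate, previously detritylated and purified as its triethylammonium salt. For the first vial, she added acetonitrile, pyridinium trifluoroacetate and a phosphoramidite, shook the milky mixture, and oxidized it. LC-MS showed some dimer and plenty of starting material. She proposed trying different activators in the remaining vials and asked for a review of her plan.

Isolated triethylammonium H-phosphonates can be almost insoluble in acetonitrile, so low conversion in a milky mixture may simply reflect how little substrate was in solution. Extra pyridinium trifluoroacetate or a switch to ethylthiotetrazole would leave that obstacle in every vial. By starting from detritylated material, she bypassed the acid and pyridine treatment, which can also make the substrate dissolve. She should restore it before varying anything else.

After confirming that her protecting groups withstand the acid, she should handle each portion as follows.

1. Dissolve the salt in 2.4 mL of dichloromethane. Add 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane, and mix for 10 minutes.
2. Add 0.29 mL of pyridine, which is about two molecules for each molecule of acid.
3. Remove the solvent and co-evaporate three times with anhydrous acetonitrile. Use no extraction or silica cartridge, since cleanup could remove the pyridinium salt or bring back the triethylammonium form.
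4. Take up the residue in 0.5 mL of dry acetonitrile. Lift the vial out of the block and make sure everything has dissolved.
5. Add 0.26 mmol of amidite in 1.5 mL of acetonitrile and mix for 10 minutes at room temperature. Add no activator, as the remaining pyridinium dichloroacetate probably fills that role.
6. Check a sample by phosphorus NMR for the phosphite triester near 140 ppm and the retained H-phosphonate at about 0–6 ppm.
7. Oxidize with 0.60 mmol of tert-butyl hydroperoxide for 30 minutes, then quench, detritylate and cyclize normally.

The evidence for this approach is narrow and qualitative, and the identity of the more soluble species is uncertain. She should therefore run one treated vial and compare it with her first attempt before committing the whole block.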